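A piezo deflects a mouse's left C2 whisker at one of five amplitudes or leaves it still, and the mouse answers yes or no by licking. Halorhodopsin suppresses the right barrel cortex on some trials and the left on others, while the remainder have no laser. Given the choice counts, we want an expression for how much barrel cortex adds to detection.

Every laser trial here leaves the hemispheres unbalanced. Write baseline log odds of "yes" as b0 + b1 × A, for amplitude A. Suppose imbalance contributes bias k, and lost evidence costs slope s.

Contralateral silencing adds −k − sA, favoring "no". Ipsilateral silencing adds +k, favoring "yes". Their difference, −2k − sA, doubles the bias. Silencing both adds only −sA, potentially a far smaller change.

Therefore run all three, and estimate s as laser-off slope minus bilateral slope. Evidence across labs is mixed, so first confirm that bilateral false alarms return to baseline.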